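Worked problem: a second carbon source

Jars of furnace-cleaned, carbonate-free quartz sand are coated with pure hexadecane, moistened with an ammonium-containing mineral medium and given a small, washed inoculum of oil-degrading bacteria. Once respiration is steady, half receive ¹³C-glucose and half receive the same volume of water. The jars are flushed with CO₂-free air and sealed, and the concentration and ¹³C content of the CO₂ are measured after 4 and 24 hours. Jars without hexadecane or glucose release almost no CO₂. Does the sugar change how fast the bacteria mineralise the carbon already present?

The usual approach is to split the CO₂ by its isotope content and treat the unlabelled share as a measure of decomposition. Its flaw appears when the resident material contains nitrogen, as soil organic matter does. Microbes can then respire the sugar while breaking down that material for its nitrogen, so unlabelled CO₂ may fall even as gross nitrogen mineralisation rises. Such systems need a parallel ¹⁵N pool dilution assay, with both fluxes interpreted together.

Hexadecane, however, contains no nitrogen, and the cleaned sand holds no humus. The bacteria take their nitrogen from the medium and gain none by attacking the oil. Ordinary CO₂ partitioning therefore answers the question.

1. Convert each CO₂ concentration to an amount of carbon per jar, using headspace volume, temperature and pressure. Allow for CO₂ dissolved in the medium and for gas removed in sampling.
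2. Express the isotope readings as atom% ¹³C, written A. Take A_control from the water jars at the same sampling time.
3. For each glucose jar, calculate unlabelled CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).
4. Subtract the mean CO₂ production of the water jars. This difference is the carbon priming effect. Divide it by the control mean and multiply by 100 if a percentage is wanted.
5. Report the difference at 4 and 24 hours, with confidence intervals that include the variation in both groups of jars.

A negative value means that glucose slowed the conversion of resident carbon to CO₂, and a positive value means that it sped it up. That carbon includes both the remaining hexadecane and any cell material already built from it. The conclusion applies to the first day after the addition and does not predict how much oil will remain weeks later.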